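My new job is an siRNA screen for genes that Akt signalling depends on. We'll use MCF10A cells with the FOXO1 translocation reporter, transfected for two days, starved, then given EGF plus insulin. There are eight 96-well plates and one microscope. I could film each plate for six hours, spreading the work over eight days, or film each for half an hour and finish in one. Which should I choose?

The two schedules sample different phases of the response, and the quick one sees only the moments after everything is switched on. A stand-in for one activity can be pushed by other activities during such a rush. Removing the one I care about then leaves signal behind, while removing an unrelated one can reduce it.

My stand-in is reporter export, and in these conditions it isn't specific to Akt until about an hour has passed. Other kinases probably supply part of the early movement. With half-hour films, a knockdown that silences Akt could look like a weak hit, and one that affects only the other input could make my list.

I'll take the long recordings, staggering the transfections to match. Every plate gets unstimulated wells, plus stimulated wells pretreated with vehicle, MK2206 or ipatasertib. I expect the drug wells to show a hump and then lie low, so I won't fail a plate for that. Once I've confirmed that both drugs hold the response near zero from 90 minutes, I'll score each cell's median cytoplasmic-to-nuclear ratio over 90-360 minutes, less its median over the half hour before stimulation. Hits will be called on that score alone.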